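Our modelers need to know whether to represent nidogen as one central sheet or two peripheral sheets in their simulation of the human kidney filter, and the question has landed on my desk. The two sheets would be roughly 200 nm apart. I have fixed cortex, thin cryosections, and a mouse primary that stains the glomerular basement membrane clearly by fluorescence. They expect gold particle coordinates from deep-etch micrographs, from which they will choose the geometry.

Their choice depends on my getting enough particles, since a few scattered dots would fit either geometry. Gold anti-mouse applied straight after the primary could give me just that. Clear fluorescence is no assurance, because the much bulkier gold probably struggles to enter cross-linked matrix, even in a thin section.

So I am ordering unconjugated goat anti-mouse IgG as a bridge, and 12 nm gold directed against goat IgG. Plain IgG has a better chance of finding buried primaries and may present several reachable sites to the gold. It costs up to about 10–15 nm of extra offset. That is acceptable here, although I must warn the modelers against interpreting separations of 10–20 nm.

On the first day, I will refix mounted sections for 20 minutes in 4% paraformaldehyde, wash, and quench in PBS containing 50 mM glycine. They will block overnight at 4°C in 2% IgG-free BSA/PBS. Anti-goat gold rules out goat serum and can also recognize bovine IgG.

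On the second day, the primary goes on in the same blocker, again overnight at 4°C.

On the third day, working at room temperature, I will wash in PBS three times for 20 minutes each. My starting guess for the bridge is two to three hours at the concentration we use for fluorescent secondary. After repeating the washes, I will add gold, about 1:15 in blocker, for two hours. Three PBS washes of 10 minutes each and fixation in 2% glutaraldehyde complete the labeling.

This approach rests on limited evidence, so nidogen needs its own check. I will count particles per membrane length across bridge dilutions, with no-primary, no-bridge and ordinary two-layer sections, and test the reagents on a surface antigen. If possible, I will compare the profile with super-resolution fluorescence on matching sections before releasing coordinates.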